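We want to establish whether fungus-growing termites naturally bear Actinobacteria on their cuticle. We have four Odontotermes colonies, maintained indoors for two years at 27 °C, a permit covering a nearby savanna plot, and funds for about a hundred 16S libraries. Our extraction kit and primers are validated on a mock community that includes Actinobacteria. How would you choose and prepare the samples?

People usually fear missing these tough-walled bacteria altogether, but your mock community deals with that. The harder part is that your claim concerns one compartment, closely surrounded by other sources of the same signal. Unless those sources are measured separately, their contribution is added to the compartment of interest. Virologists face this when cellular RNA purifies alongside virus shells and appears to be packaged inside. They need a matching virus-free preparation to see what comes through anyway.

A termite's cuticle encloses a crowded gut, and your colonies have also had long exposure to laboratory microbes. Grinding up those workers could suggest a natural surface partnership where none exists.

For termites this is only a suspicion, but both problems occur in fungus-farming ants. Several lineages carry Pseudonocardia internally that closely matches the cuticular form. Captives can also acquire surface Actinobacteria absent from their wild counterparts, so one genus keeping its strains is no guarantee for another. Washing can't tell you when such colonists arrived.

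Use your permit to sample about ten colonies, preserving young and old workers at the mound. Sequence dissected cuticle and intact guts separately, without culturing, and include blanks and nest material. Claim natural carriage only if field cuticles are consistently positive above those backgrounds. Leave anything found only in captives or whole bodies unconfirmed.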